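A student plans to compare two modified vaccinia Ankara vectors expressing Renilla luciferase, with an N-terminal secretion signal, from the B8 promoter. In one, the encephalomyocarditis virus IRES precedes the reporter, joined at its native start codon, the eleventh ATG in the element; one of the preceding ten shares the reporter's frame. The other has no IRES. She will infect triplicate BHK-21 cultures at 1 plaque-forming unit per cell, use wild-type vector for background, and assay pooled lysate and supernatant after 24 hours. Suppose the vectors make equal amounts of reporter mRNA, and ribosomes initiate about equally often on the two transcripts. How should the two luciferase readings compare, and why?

I start from the fact that light output follows the amount of active enzyme, which depends on mRNA abundance, productive initiation and protein survival. The first is equal and the initiation rates are similar, so a difference would require the ribosomes to make different products.

The upstream in-frame ATG makes me pause. Starting there could add an extension that impairs the signal peptide and destabilizes the reporter, provided no stop codon intervenes. To halve the reading, though, about half of all initiations would have to be diverted into inactive product. The EMCV IRES delivers ribosomes directly to the region of the eleventh ATG, and this construct preserves that native junction. Vaccinia transcripts are capped, so some ribosomes could scan from the end, but they face several hundred structured nucleotides and competing out-of-frame starts. I expect few to make an extended reporter. Pooling lysate and supernatant also recovers any active enzyme that merely fails to be secreted.

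I also wonder whether timing or saturation could distort the comparison. At 1 PFU per cell, roughly 63% of cells are infected initially, and subsequent spread in BHK-21 should be similar for both vectors. Translating about 330 codons takes roughly a minute or two, negligible against 24 hours. Secreted Renilla may lose activity over that period, but the same protein will lose the same fraction in both cultures. Detector saturation could conceal a difference, although it would not create one, and a dilution readily checks it.

I therefore expect the two readings to be about equal, with a ratio near one and both well above the wild-type background. The IRES changes how ribosomes are recruited, but with equal mRNA and similar initiation rates, it yields about the same amount of the same luciferase.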